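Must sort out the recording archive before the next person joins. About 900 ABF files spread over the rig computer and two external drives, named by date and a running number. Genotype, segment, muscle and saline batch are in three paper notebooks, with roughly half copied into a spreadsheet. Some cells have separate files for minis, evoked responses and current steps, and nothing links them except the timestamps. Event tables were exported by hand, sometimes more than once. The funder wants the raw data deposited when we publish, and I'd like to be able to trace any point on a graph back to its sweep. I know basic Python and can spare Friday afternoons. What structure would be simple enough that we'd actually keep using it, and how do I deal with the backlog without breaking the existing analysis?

I'd use one read-only folder of raw files, with their names unchanged, and a spreadsheet linking them to cells. Copy everything into it and leave the originals in place so the existing analysis still runs.

You need three sheets, exported as CSV:

- Cells holds cell ID, larva ID, genotype, segment, muscle, saline batch, notebook page and any exclusion reason.
- Files holds path, checksum, recording time, protocol and cell ID.
- Results holds each measurement with its file, sweep, event time and analysis version. Plot only from this, so every point is traceable.

Tackle the backlog in this order:

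- Back up all three sources and scan the notebooks.
- Build the files sheet with pyabf and hashlib. Checksums reveal duplicates and different recordings sharing a name.
- Let time gaps suggest cell groupings, then confirm against the notebooks, marking uncertain ones.
- Annotate the next paper's data first, leaving the rest until needed.
- Keep all event exports, but mark the one that reproduces your current figure. Switch the analysis over once the numbers match.

Allow six to eight Fridays. Start new recordings on this system now, entering each cell before leaving the rig. For deposition, the ABFs, CSVs, scripts and a README can go on Zenodo, unless your funder requires a particular repository or NWB format.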